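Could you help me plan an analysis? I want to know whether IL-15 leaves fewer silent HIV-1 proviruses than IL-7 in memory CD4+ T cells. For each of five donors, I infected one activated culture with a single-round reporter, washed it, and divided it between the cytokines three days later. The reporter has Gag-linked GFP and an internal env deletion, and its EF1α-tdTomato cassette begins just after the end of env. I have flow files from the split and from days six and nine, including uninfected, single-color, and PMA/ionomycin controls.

A standard paired analysis will answer this.

With these reporters, I first look for a constitutive cassette between the tat/rev coding exons. It can cut the supply of Tat and Rev, so that cells appear latent for reasons unrelated to treatment. Experience differs among labs, and anyone using that arrangement should check its tat/rev RNA against the parent construct. Your cassette begins after env, which puts it beyond both second exons. That is the position I would recommend, even at the expense of Nef, so you have nothing to rebuild.

1. Set compensation with the single-color controls, and gate live single cells. Draw the fluorescence boundaries from the uninfected samples, applying the same rules to both cytokines.
2. For each sample, divide the number of tdTomato-positive, GFP-negative cells by the number of all tdTomato-positive cells. This is the silent fraction.
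3. Keep each donor's two arms together. The silent fraction drops as inoculum increases, so separate infections have to be compared at matched total infection. Your arms came from a single infection and started out matched.
4. Use day nine as the main endpoint and day six to show the trend. The sample from the split is only a baseline, because many cells that are dark so early will turn green unaided.
5. Subtract the IL-7 value from the IL-15 value for each donor. Plot all five differences, and report their mean with a 95% confidence interval. With five donors, that is the mean plus or minus 2.776 times the standard deviation of the differences divided by the square root of five.
6. Confirm that PMA/ionomycin increased GFP, as you would for any positive control.
7. Report viability and, if you have them, cell counts, since cytokines also affect growth and survival.

If the interval lies below zero, you can conclude that IL-15 leaves a smaller share of transduced cells silent in this model.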